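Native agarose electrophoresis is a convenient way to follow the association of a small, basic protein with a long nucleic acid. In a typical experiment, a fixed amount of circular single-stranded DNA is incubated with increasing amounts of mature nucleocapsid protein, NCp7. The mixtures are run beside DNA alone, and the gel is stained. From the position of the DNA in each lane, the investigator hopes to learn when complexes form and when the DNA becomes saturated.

Although added protein usually slows DNA, mobility also depends on shape. NCp7 bridges segments of the loose coil, and the resulting compact particle runs ahead of free DNA. Anyone looking only for retardation will overlook this complex and mistake aggregation, the slower fusion of particles, for the onset of binding.

To observe compaction, incubate 1 ng/µL circles, about 3 µM nucleotides, with protein in 100 mM NaCl and 1 mM magnesium at pH 7.4 for 30 minutes at 37 °C. Mobility should rise until there is about one protein per 8–10 nucleotides, with smearing beyond that. Read faster bands as compaction, slower bands as probable coating, and trailing smears or well signal as probable aggregation.

The ratio alone does not determine the outcome. Higher absolute concentration favours aggregation, as do excess protein, low salt, omitted magnesium and linear templates. Diluting both partners together should therefore favour the fast band, and light scattering can confirm the shrinkage.

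This behaviour is not universal. The precursor NCp15 retards DNA, and the prediction does not extend to duplexes or short oligonucleotides.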